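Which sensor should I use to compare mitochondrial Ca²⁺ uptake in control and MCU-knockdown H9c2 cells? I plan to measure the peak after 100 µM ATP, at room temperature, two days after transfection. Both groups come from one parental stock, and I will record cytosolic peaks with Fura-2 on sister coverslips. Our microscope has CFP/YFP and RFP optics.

The obvious objection is that knockdown might alter Ca²⁺ release upstream, but your Fura-2 recordings would reveal that.

Sensor choice turns on how far the signal travels from rest. A probe can overlook a real event if too few of its molecules change state. That is probably why the ratiometric sensor 4mtD3cpv misses the slow ER leak evoked by 10 µM resiniferatoxin, whose small, early matrix rise calls for the more sensitive mito-R-GECO1.

Your stimulus, however, is 100 µM ATP. It opens IP₃ receptors and delivers a large, fast transient, which 4mtD3cpv reports in these cells. Higher affinity could even flatten your peaks through saturation.

Use 4mtD3cpv in the ordinary way. Record a baseline, add ATP while imaging, subtract background from both channels, and compare the peak change in FRET ratio between groups across independent transfections.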